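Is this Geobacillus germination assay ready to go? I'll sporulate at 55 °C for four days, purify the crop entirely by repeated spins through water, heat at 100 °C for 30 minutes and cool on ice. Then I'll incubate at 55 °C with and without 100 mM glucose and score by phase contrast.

Best answer: Strong heat just before a functional assay is worth querying, since it can knock out a sensitive response while leaving the specimen outwardly sound. In Geobacillus, the known trap requires earlier ethanol exposure. Ethanol and boiling each activate the spores, but applied in that order they reduce germination in sugar to 5% or less, producing a false negative.

Your purification uses only water, so boiling is your one activation. It is also needed, because water washing alone leaves these spores unresponsive.

Run the assay as written, keeping the full 30 minutes at 100 °C. Count 100–150 spores at zero and four hours, and include both grey and dark spores in the germinated fraction.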